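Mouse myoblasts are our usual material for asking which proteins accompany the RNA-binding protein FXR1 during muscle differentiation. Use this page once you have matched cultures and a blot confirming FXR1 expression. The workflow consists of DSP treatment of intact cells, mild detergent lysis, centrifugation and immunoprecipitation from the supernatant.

1. Begin near 10 µM DSP for 30 minutes at room temperature. Ordinary doses, roughly 100 times higher, can make the related protein FMRP insoluble.
2. Cover 0.5–100 µM and include untreated cells, because modest twofold reductions can miss a window at 1–10 µM.
3. Blot matched amounts of reduced pellet and supernatant, since this behavior is only an extrapolation for FXR1.
4. Use the highest dose before FXR1 or a known partner shifts toward the pellet, because pelleted complexes never reach the beads.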